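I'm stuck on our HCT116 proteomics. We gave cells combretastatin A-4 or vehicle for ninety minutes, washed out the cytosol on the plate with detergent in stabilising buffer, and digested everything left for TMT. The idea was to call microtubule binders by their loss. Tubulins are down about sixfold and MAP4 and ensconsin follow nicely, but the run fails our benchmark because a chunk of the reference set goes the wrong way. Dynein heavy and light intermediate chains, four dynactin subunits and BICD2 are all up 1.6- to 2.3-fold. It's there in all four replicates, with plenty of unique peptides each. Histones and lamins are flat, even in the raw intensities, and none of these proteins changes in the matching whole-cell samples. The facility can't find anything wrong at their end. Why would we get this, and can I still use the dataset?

My best bet is real relocation of dynein and dynactin to the nuclear envelope, and the dataset should still be usable. Your prep retains nuclei along with microtubules, so a protein rises if it moves from the cytosol onto anything that survives detergent. Flat histones, lamins and whole-cell levels argue against normalisation or expression effects.

There are two likely destinations:

- Nuclear pores fit best because BICD2 rises too. In G2, it binds RanBP2 and recruits dynein and dynactin to the envelope and to cytoplasmic pore stacks called annulate lamellae. Depolymerisation enhances this accumulation, as the motors have no tracks to leave on.
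- Unattached kinetochores also accumulate dynein and dynactin, although they explain BICD2 less well and ninety minutes adds relatively few mitotic cells.

First check your existing data for Spindly, ROD, ZW10 and ZWILCH, since increases would support a kinetochore contribution. RanBP2 can stay flat either way.

Then repeat the same treatment and extraction on coverslips. Stain for p150Glued or BICD2 with RanBP2 and DAPI, using cyclin B1 and a centromere marker on a parallel set. Brighter nuclear rims and RanBP2-positive spots in G2 cells would support pores, while paired dots on chromosomes indicate kinetochores. If neither appears, look at centrosomes and residual Golgi membranes, where BICD2 binds Rab6.

For the analysis, keep calling significantly depleted proteins as candidate microtubule binders, and report the enriched ones separately as drug-induced redistribution. Flat or rising proteins cannot be called non-binders, because gain elsewhere can mask loss from microtubules. Report the original benchmark failure, then show lattice-binding MAPs separately from motors and adaptors, stating that you made this split afterwards.

If you need dynein's microtubule association itself, use taxol-stabilised microtubules to co-sediment it from a clarified, ATP-depleted lysate, alongside a no-microtubule control. That removes the nuclear pool, though it measures binding in an extract.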